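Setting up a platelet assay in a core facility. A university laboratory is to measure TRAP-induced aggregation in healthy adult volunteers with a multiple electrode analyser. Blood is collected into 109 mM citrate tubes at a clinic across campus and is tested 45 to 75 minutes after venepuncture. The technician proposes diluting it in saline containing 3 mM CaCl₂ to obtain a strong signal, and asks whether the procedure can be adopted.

The proposal is sound. Calcium in the diluent becomes a concern when citrated blood is tested almost immediately. At about five minutes, it gives a TRAP response some 30% below the rested value, and plain saline appears to do better. These samples are at least 45 minutes old and fall within the preferred window of 30–120 minutes. The early depression does not apply, and adding back calcium improves aggregation as expected.

Prepare 154 mM NaCl with 3 mM CaCl₂ and warm it. Pipette 300 µL into the test cell with 300 µL of blood, and allow three minutes at 37 °C. Then introduce 20 µL of 1 mM TRAP-6, for a final concentration of 32 µM. Report the area under the curve over the following six minutes.

No extra rest or change of diluent is needed. As in any aggregation work, note the collection and testing times, and interpret results against limits validated for this combination of tube, diluent, agonist and interval.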